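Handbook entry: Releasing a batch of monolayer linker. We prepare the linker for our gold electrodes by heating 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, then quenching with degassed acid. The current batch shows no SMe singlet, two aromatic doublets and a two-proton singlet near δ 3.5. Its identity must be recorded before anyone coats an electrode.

Most chemists would assign the dithiol, and here they would be right. Hot thiolate can expel a sulfur to give a dibenzothiophene when the methylthio groups occupy a biaryl's 2 and 2′ positions. Ours are at 4 and 4′, where that closure is impossible.

1. Shake the NMR sample with D₂O, because exchange identifies the singlet as SH.
2. Record the routine mass, expecting a loss of 28.031 from the precursor for two demethylations.
3. If both agree, release the dithiol and store it under argon to limit oxidation.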